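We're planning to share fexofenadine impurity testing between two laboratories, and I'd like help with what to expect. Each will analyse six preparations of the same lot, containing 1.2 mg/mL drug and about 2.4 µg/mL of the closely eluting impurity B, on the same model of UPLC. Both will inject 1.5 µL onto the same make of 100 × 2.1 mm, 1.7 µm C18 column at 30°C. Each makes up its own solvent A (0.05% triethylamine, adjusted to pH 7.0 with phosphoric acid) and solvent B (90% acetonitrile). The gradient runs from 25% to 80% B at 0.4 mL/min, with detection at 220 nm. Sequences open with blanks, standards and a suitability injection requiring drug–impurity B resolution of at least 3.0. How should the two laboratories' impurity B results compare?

The detector sees only absorbance at 220 nm, and it can't tell impurity B from the drug, so I'm relying on separation. B is present at 0.2%, beside a peak about 500 times larger. My first thought is that separately prepared solvents, or slightly different temperatures and flows, could slide it under that peak in one laboratory.

How far would things have to move? Resolution would need to fall from at least 3.0 to roughly 2 or below before integration suffered much. Fexofenadine's acid and amine have pKa values of roughly 4.3 and 9.5, so at pH 7.0 it is a zwitterion whose charge barely responds to a small pH error. The phosphate, though dilute, buffers well there. Impurity B, the meta isomer, has the same groups, so small changes in solvent, flow or temperature should move both peaks together. With matching instruments and columns, I expect shifted retention times but little change in separation, and a substantial loss would fail suitability before samples were run.

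Next I ask what I'd see if B were absent. Could drug tailing or a triethylamine-related background peak pass for it? The drug load is only 1.8 µg, in a small injection, and triethylamine suppresses silanol tailing. I'd expect a smooth baseline or tail at B's position, while reagent peaks would show in the blanks. Against that, 3.6 ng of an aromatic impurity should give a readily measured peak. The suitability injection is most informative with the drug at its full sample concentration.

I therefore expect both laboratories to report about 2.4 µg/mL, or 0.20%, agreeing within normal intermediate precision, roughly 0.01 to 0.02 percentage points. Provided each passes suitability and uses the same calculation and integration rules, I see no reason for a meaningful systematic difference, and sharing the testing is reasonable.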